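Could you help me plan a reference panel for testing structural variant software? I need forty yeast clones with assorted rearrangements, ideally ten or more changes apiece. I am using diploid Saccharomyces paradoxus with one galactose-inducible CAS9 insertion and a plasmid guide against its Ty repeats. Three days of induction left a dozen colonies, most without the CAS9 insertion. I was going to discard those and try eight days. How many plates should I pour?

Save that dozen, and skip the eight-day run. Breaks at repeats can remove CAS9 through loss of heterozygosity or of a whole chromosome. Your survivors probably escaped that way, keeping the changes they had already acquired. More days cannot add cuts in cells without the enzyme.

First, redesign the panel around roughly three alterations per clone, only about half of them structural. You will need more clones to reach the same total.

Second, give fresh cells two to four hours of galactose and plate on glucose. Most should survive, so a few plates will do. Days of induction would require around a thousand times more cells for similar genomes.

Third, cure the guide plasmid, genotype CAS9, and sequence some clones from each batch. Use long reads to establish your reference calls, including balanced events. Label whichever event removed CAS9 separately, because it was selected.

Let that pilot set the final panel size. My numbers are tentative even for diploid baker's yeast, and your species and guide may behave differently.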